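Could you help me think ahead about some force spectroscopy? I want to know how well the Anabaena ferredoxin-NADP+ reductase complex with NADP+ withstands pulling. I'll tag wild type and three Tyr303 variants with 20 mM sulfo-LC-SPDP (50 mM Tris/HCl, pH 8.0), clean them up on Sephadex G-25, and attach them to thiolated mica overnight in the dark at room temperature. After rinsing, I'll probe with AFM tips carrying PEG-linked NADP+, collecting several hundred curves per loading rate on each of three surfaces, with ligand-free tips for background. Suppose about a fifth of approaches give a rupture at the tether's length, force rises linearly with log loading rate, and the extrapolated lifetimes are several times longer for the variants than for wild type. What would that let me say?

Let's start with getting the enzyme onto the mica. Tris has an amine that can compete for the NHS ester, but it is hindered and reacts sluggishly, and 20 mM crosslinker is a large excess over protein. We need only one pyridyl disulfide on an enzyme to attach it to a surface thiol. Competition would have to be nearly complete to defeat that, which is unlikely here.

Could labelling damage the enzyme instead? We are mostly modifying surface lysines, which generally leaves a fold intact. Some molecules will be modified near the coenzyme site or land facing the mica, but these should mainly fail to bind, lowering our event frequency. To create the lifetime difference, damaged molecules would have to dominate the ruptures and do so differently in the variants, despite sharing the same lysines and treatment. That seems unlikely, and an activity assay on the tagged protein would be an easy confirmation.

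Now we look at the curves. Ruptures at the tether's length in a fifth of approaches, provided the ligand-free tips give far fewer, fit mostly single NADP+ complexes. A rough Poisson estimate puts multiple bonds at about a tenth of binding events, too few to move the main force peak much. The linear dependence on log loading rate fits one dominant barrier over our range. Its slope gives the thermal energy divided by the barrier distance, and the intercept then gives the extrapolated off-rate.

So we could say that the Tyr303 substitutions make the complex several times longer-lived along the pulling pathway. That makes structural sense, since this terminal tyrosine stacks against the flavin and must move aside for the nicotinamide to enter. We would report the lifetimes as zero-force extrapolations, which need not equal solution values, together with the barrier distances, and use the fitted lines to show which complex withstands more force at a given loading rate.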